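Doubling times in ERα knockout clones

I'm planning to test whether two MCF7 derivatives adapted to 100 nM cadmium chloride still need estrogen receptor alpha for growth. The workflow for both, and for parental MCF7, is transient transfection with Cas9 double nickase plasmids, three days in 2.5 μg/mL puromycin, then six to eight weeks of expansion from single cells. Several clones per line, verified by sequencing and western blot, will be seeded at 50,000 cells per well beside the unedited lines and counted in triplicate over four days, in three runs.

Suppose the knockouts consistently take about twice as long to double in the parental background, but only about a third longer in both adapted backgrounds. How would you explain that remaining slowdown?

A doubling time twice as long means that net growth rate has halved, whereas one a third longer means it has fallen by a quarter. The adapted cells therefore pay about half the proportional penalty, and the question is whether ERα loss causes it.

If that attribution proved wrong despite clean sequencing and blots, the likeliest culprit would be single-cell cloning. Only the knockouts underwent transfection, puromycin and a bottleneck, and MCF7 is heterogeneous enough that an individual subclone could grow a third more slowly with its receptor intact. Comparison with unedited bulk cultures cannot reveal this.

To explain the whole result, however, the handicap would have to recur at a similar size across several clones from both adapted lines. Random clonal differences or off-target edits should produce scatter, and paired nickases make the latter uncommon. Acute selection stress should have faded after six to eight weeks, while picking clones that expand successfully tends to favour vigorous growers. A systematic cloning penalty remains possible, but is less likely than a continuing role for the receptor on which these cells originally depended.

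The remaining slowdown is best explained by partial dependence on ERα. The adapted lines can proliferate without it, presumably through greater reliance on other growth pathways, but these do not fully replace its stimulation of cell-cycle entry through targets such as cyclin D1 and MYC. Dependence is thus reduced but not abolished. The counts do not identify the compensating pathways, and restoring ERα at native levels would confirm how much of the deficit belongs to it.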